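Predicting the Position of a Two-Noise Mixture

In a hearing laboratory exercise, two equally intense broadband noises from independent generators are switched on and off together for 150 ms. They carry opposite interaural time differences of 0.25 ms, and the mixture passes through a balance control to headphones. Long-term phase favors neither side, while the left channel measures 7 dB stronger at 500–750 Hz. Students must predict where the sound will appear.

This level difference arises because independent noises add in power and the balance control scales every frequency alike. Read it in the ordinary way and predict the left side. A single band can mislead when a noise overlaps its own delayed copy. Interference can then make level differences alternate across frequency, while timing during envelope rises favors the lead. Here the generators are independent and start together, so there is neither a stable comb pattern nor a leading copy. The measured band represents the whole spectrum, and no envelope analysis is needed.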